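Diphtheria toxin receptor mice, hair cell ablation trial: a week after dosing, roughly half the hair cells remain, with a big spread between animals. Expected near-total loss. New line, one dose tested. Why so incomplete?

Most likely the effective toxin dose was too low. A dose on the steep part of the response curve would give both partial killing and a large spread. Toxin also loses potency with repeated thawing, and small injections can leak. Use fresh, unnicked toxin from single-use aliquots kept at −80 °C, and dose by weight. For reference, adult Pou4f3-DTR mice typically get 25 to 50 ng/g intramuscularly, often twice, two days apart, while neonates get a single dose of roughly 4 to 6 ng/g. Your line may need something different.

The next possibility, and a serious one in a new line, is mosaic receptor expression. Cells without the receptor will survive any tolerable dose. This is particularly plausible with a random transgene or a Cre-dependent receptor, and the fix is another founder or driver. If your line uses the standard Myo7a promoter and the survivors are mostly middle and basal outer hair cells, change the driver, since that promoter follows an isoform that fades toward the base in those cells.

You may also have looked too early. Loss can continue beyond a week, and vestibular hair cells generally disappear more slowly and less completely than cochlear ones. If you dosed neonates, some regeneration can add to the count too.

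The quickest check is to stain untreated and treated tissue for human HB-EGF, which is the receptor, alongside myosin VIIa, with a wild type as the staining control. Patchy expression before treatment and receptor-negative survivors point to the line. Uniform expression and positive survivors point to dose or timing.

Then compare your current dose with two and four times that amount, using three or four age-matched mice per group and collecting at 7 and 14 days. Include wild types at the top dose and monitor weight, since high doses can be toxic even without the transgene. Count inner and outer hair cells separately at matched apical, middle and basal positions, and use nuclear staining and phalloidin to distinguish intact cells from debris.

If loss plateaus despite more toxin and more time, I'd move to the established Pou4f3-DTR line.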